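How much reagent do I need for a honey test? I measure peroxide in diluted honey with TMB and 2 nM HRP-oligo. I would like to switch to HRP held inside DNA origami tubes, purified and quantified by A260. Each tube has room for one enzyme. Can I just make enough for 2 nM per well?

Measure their activity first, because A260 also counts empty tubes and enclosure may alter turnover. Even with four capture strands, tubes can be roughly fivefold slower with oPD and worse with TMB (pH 5, occupancy unknown). Well-loaded closed cages can be nearly tenfold faster (ABTS, pH 7.5). Results conflict for untested reasons, so assume neither.

Run a tube dilution series beside free conjugate in your honey, buffer and TMB. From blank-corrected initial slopes, calculate r as rate per mole of origami over rate per mole of conjugate. Then prepare for 2/r nM.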